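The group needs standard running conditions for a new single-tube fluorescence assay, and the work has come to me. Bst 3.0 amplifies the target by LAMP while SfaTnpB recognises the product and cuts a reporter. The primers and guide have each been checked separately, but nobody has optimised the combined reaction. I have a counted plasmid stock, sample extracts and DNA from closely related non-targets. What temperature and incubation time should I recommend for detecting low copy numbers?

The biggest decision is where to put the gradient. LAMP's familiar 50–65 °C window is mostly too hot for this combination. SfaTnpB can function alone at 55 °C, yet the combined reaction can fail there. Whether heat inactivation or excess amplicon is responsible remains unsettled. Either way, one activated nuclease turns over many reporters, so I need only modest amplification and should look cooler.

1. I'll incubate the assembled assay at 42, 44, 46, 48, 50, 52 and 54 °C, using about 1,000 target copies and a no-template partner at each. Performance below 46 °C is unknown, and those wells are there to bracket the optimum.

2. I'll subtract each partner's reporter signal and compare what remains. Gels and intercalating dyes would draw me towards hotter wells because they report DNA yield. A fluorescent reaction without a ladder stays in contention.

3. To look for interference, I'll feed the nuclease identical portions of heat-inactivated amplicon under four conditions: no additions, primers, polymerase, and both.

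4. If the additions weaken cleavage, I'll lower them. A reasonable starting adjustment is primers at about one-third strength, with polymerase and the other LAMP reagents diluted by about 30%. Nuclease stays at 250 nM, guide at 750 nM and reporter at 250 nM.

5. I'll take that mixture back through the cooler temperatures with replicate dilutions reaching a few copies per microlitre. The winner must consistently detect the lowest input by a fixed deadline while its controls stay negative. Brighter signal breaks a tie, and a winner at either edge means I widen the scan.

6. Because lower temperatures may allow mispriming, I'll run the extracts and related non-targets alongside qPCR before signing off.

My provisional answer is about 48 °C for 40 minutes. The evidence covers one enzyme pair and few targets, so my own dilution series will decide.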